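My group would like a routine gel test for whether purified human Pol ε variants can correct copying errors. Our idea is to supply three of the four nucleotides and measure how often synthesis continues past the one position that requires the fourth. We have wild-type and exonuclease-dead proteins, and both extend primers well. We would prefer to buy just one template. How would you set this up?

Make that position A, G or T. It is natural to expect proofreading to block read-through anywhere, but C is a poor choice. Given 200 µM dNTPs without dGTP, the wild-type enzyme gets past C about as easily as the exonuclease-dead one, usually through A insertion. Altering the neighbouring bases helps little.

Experience differs among laboratories and few sequence contexts have been examined, so try your two reference proteins on all four bases before settling on one template.

For each test, withhold the complementary nucleotide and use the other three at 200 µM. At cellular levels of roughly 5–35 µM, the references may be indistinguishable on any template. Dose the proteins for equal synthesis with a complete dNTP mix, and keep primed DNA in several-hundredfold excess to limit rebinding.

Incubate at 37 °C, taking four samples a minute apart. Divide full-length signal by the sum of full-length and stalled signals, then multiply by 100. Take the mean provided that this percentage is stable, products increase and much primer is left. Treat the outcome as a relative ranking, since it does not give mutation rates in cells.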